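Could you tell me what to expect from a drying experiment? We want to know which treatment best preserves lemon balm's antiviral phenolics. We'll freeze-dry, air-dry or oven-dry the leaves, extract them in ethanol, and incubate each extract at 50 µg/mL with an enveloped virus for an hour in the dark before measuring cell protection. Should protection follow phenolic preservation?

You're using the activity of a whole mixture to report on one group of its ingredients. That works only if the others contribute little, and a scarce ingredient can contribute a great deal if it is potent enough.

Alcoholic leaf extracts usually contain pheophorbide A, a chlorophyll breakdown product that can block enveloped viruses at tens of nanograms per millilitre. Just 0.1% in your extract would supply 50 ng/mL. Drying may change its level, so a treatment that damages phenolics could still come first.

Traces of this pigment can explain all of an extract's protection, even with dark incubation. Results differ between labs, so check it in yours. Measure it in every extract by HPLC at 650 nm against an authentic standard. Fit a dose-response curve for the pure compound from three independent runs with your virus, cells and lighting. Multiply each extract dose by its pigment fraction, read off the predicted protection, and subtract that from what you measure, diluting further if the prediction nears 100%. Compare your drying treatments, and their phenolic contents, on the protection left over.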